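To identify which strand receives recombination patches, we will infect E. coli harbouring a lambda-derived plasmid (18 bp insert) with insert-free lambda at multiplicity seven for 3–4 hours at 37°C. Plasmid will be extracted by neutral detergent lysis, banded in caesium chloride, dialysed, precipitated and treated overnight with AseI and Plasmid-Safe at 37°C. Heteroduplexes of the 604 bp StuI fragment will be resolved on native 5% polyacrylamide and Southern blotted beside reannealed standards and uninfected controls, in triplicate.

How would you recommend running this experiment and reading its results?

Heteroduplexes could mislead if phage and plasmid strands annealed during isolation, but both duplexes would first have to melt. Neutral detergent does not denature DNA, concentrated caesium chloride keeps it duplex, and buffered dialysis, precipitation without harsh drying and digestion at 37°C stay far from melting conditions. Closed circular strands are also interlinked, while banding and Plasmid-Safe remove linear phage DNA. This artefact should be negligible, as uninfected cells spiked with phage DNA at lysis can confirm.

The enzymes could instead destroy real products. However, Plasmid-Safe spares circular duplexes, and an 18-base loop provides no free end. Provided the plasmid lacks AseI sites, as this cleanup requires, strand-selective loss is unlikely.

The experiment can run as planned. Remove the enzymes before cutting with StuI, so that Plasmid-Safe cannot attack the fragment, run the gel cool, and probe shared sequence. Assign the two slow bands using standards made from defined strands. Because the phage donates insert-free sequence, the strand lacking the insert received the patch: a top-strand loop means a bottom-strand patch, and vice versa. After subtracting the uninfected background, equal bands indicate no preference, and a reproducible excess identifies the favoured strand.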